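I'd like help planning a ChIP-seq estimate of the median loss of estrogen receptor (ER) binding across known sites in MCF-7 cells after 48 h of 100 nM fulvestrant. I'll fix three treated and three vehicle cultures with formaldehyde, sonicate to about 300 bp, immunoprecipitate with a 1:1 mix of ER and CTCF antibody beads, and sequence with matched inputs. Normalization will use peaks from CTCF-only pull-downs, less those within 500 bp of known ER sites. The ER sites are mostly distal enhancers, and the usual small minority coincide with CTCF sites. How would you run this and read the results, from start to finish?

Let's imagine that our libraries and CTCF peaks look excellent, yet the median loss is wrong. Working backwards, what could we have missed?

One candidate is CTCF signal inside ER windows. The 500 bp exclusion cleans the normalizing peaks, but leaves the ER measurements mixed. If ER falls from 100 reads to 10 above a constant 100 from CTCF, we read a 90% loss as 45%. To dominate the median, though, this must affect something approaching half the sites. With 300 bp fragments and mostly separate enhancers, our small overlapping minority should only nudge it.

The other candidate is a uniform change in CTCF binding, which normalization would hide. Fulvestrant degrades ER and slows cycling, but CTCF occupancy is largely stable. Even a 20% fall would only turn a true 90% loss into 87.5%.

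So we go ahead. We grow the cells in estrogen-containing medium, fix them identically, and use equal chromatin with one batch of mixed beads. We count deduplicated reads in fixed windows at the known ER sites, using the inputs to flag artifacts and estimate background. We derive scale factors from the filtered CTCF peaks alone, checking that these centre on zero change at all intensities. We then calculate treated-to-vehicle ratios and report one minus their median, with uncertainty across cultures, repeating this without CTCF-overlapping sites. We should see a large loss and similar medians both ways, with sites that reach background giving only a lower bound on their loss.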